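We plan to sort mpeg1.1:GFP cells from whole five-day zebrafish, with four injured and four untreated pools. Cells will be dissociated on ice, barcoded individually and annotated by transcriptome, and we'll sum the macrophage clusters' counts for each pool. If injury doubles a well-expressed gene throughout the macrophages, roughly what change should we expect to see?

With one marker controlling entry to a sample, I'd first ask who else gets in. Any other cell types averaged with your target can dilute its response or supply a false one. This gate does admit others: metaphocytes, neutrophils, NK-like and dendritic-like cells express mpeg1.1 themselves. A bulk library couldn't be called macrophage RNA on the strength of GFP.

That distortion requires the marker to have the last word on identity, however, and yours only enriches. Each cell keeps its own barcode and is classified by many genes, so the other populations stay out of your totals.

Expect about twofold, within sampling noise. Sort as planned, sum the macrophage counts per pool, normalise, and compare four replicates with four.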